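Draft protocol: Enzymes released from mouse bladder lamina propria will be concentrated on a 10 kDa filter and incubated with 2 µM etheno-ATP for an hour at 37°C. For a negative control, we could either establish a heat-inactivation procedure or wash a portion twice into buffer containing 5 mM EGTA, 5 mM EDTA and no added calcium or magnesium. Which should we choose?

Comments: Carryover of bath ions is no concern after two washes with so much chelator.

Withdrawing a cofactor from mixed enzymes can unbalance a pathway without stopping it, provided another cofactor remains to support some steps. With magnesium retained, EGTA can make this preparation consume ATP faster while ADP hydrolysis stalls. Reports vary, so users of that buffer should check the two substrates separately.

Your buffer leaves neither ion available, and these nucleotidases need divalent metal. The ordinary chelator control will serve, with no heating procedure to develop.

1. Concentrate the enzymes to 80 µl.
2. Wash twice in the EGTA and EDTA buffer, giving active samples the same spins in normal buffer.
3. Make up to 200 µl, add substrate and incubate as planned.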